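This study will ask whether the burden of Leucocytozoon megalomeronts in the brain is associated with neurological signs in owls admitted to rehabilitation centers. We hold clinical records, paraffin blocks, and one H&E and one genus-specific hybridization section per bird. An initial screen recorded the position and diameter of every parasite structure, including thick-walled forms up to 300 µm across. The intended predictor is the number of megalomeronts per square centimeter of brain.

The obvious analysis would count every large, walled, probe-positive structure as a megalomeront. However, vessels stuffed with ordinary meronts meet that definition, so signs associated with vascular obstruction could be attributed to the wrong stage. Staging will therefore precede modeling.

Readers blinded to clinical history will examine adjacent 2 µm sections by H&E, hybridization and alpha-smooth muscle actin immunohistochemistry, with normal vessels as controls. They will assign an intravascular meront cluster when wall labeling agrees across sections with vascular anatomy, including a cellular lining, erythrocytes within an intact wall, or branches. They will assign a megalomeront when one host cell with a greatly enlarged nucleus contains the parasite, searching extra levels as needed. Everything else will remain undetermined.

With the bird as the unit, we will relate signs separately to megalomeront density, cluster density and occlusion. Gliosis and inflammation will also be recorded. Because the accuracy of these criteria is unknown, we will repeat the analysis with undetermined structures assigned first to one class and then to the other, and report whether the conclusion changes.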